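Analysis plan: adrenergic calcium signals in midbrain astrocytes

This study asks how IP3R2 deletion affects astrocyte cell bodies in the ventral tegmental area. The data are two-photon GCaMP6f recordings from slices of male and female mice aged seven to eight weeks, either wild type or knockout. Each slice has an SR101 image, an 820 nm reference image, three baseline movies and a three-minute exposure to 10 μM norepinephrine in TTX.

We will first establish that wild-type somata respond, because this varies between laboratories without a known explanation. If they do not, genotype interpretation will pause while we image hippocampal astrocytes as a positive control.

Somata will be outlined on the reference and SR101 images, independently of activity. Traces will be expressed as (F − F0)/F0, where F0 is mean pre-drug fluorescence. A rolling baseline could subtract a sustained response and will not be used. The 60-second analysis window will open when whole-field fluorescence exceeds its baseline mean by two standard deviations.

The primary outcomes will be maximum ΔF/F0 and area under the curve, summarized by mouse and reported as knockout-to-wild-type ratios. The fraction exceeding baseline by four standard deviations will be secondary, because knockouts may lose roughly two thirds of their amplitude while mostly still passing that threshold.

Since this expectation is not widely confirmed, we will inspect all traces for oscillations and plateaus. Peak frequency will be omitted for knockouts, as a sustained rise has no reliably separable peaks.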